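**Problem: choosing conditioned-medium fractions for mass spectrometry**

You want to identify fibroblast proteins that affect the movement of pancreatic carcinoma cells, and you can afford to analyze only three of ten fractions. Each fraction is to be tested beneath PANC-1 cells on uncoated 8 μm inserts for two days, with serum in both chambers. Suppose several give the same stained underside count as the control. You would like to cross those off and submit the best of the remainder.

Count the lower-well floors before rejecting any fraction. In this format PANC-1 cells cross and drop off the membrane, and treatments can raise the floor count while leaving the underside unchanged. Your rule could throw out an active fraction.

Remove the lower medium, fix with 70% ethanol, wash twice with PBS and count eight random fields at 100×. Compare both surfaces with the control across three independent experiments, repeating any run whose plate was discarded. Choose your three fractions from those that reproducibly change either count, including those that change only the floor.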